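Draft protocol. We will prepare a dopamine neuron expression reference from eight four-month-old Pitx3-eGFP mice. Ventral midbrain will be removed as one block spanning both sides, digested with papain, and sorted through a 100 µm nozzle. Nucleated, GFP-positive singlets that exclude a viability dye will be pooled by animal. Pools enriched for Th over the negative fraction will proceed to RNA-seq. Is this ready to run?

Comments. Dead cells are the obvious concern with adult brain, but the viability gate already deals with them.

The weaker point is that only one gate says anything about cell type. A trait that seems exclusive in a limited survey often turns up in other populations, which are then counted under the wrong name. Listeria typing suffers from this: some strains give another serotype's PCR bands, and it takes independent evidence, such as serology, to expose them.

Here, healthy green neurons of other types would pass every gate. They would lower dopamine transcripts and lend the reference glutamate and GABA markers, while Th enrichment would still look convincing.

Specifically, Pitx3-eGFP includes mostly medial neurons with little dopamine transporter (Dat, or Slc6a3), roughly half of which lack dopamine machinery. Dat-low cells form about a tenth of the labelled population in place, but can exceed half after isolation. Evidence for that size is limited, so measure it locally.

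1. Count GFP, TH and Slc6a3 overlap in age-matched sections, including the midline.
2. Require both GFP and a Dat-Cre-driven red reporter, and state that Th-positive, Dat-low subtypes are omitted.
3. Examine a sorted aliquot cell by cell, looking for Th-negative cells expressing Slc17a6 or Gad2.
4. Compare sorted and tissue proportions before committing the pools to sequencing.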